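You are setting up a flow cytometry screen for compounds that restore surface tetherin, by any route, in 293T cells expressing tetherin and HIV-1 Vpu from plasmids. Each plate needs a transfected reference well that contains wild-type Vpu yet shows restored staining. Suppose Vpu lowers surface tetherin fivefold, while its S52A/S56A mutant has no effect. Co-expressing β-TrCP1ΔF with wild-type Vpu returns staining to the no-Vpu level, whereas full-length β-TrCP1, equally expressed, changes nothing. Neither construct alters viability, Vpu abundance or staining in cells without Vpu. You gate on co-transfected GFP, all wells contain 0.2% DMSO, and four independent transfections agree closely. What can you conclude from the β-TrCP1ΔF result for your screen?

Put the staining without Vpu at 100 units. Wild-type Vpu brings it to 20, and adding β-TrCP1ΔF returns it to 100. That is a window of 80 units, and the close agreement of four independent transfections suggests the noise is small beside it.

Now consider what is competing inside the cell. Vpu recruits β-TrCP through phosphorylated serines 52 and 56, and the F-box connects β-TrCP to the rest of the ubiquitin ligase. The truncated protein can bind Vpu but cannot make that connection. Expressed from a plasmid, it probably outnumbers endogenous β-TrCP enough to occupy most of the Vpu. This fits both the complete rescue and the inactive serine mutant.

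Could the rescue be something duller? An extra plasmid might compete for expression and lower Vpu, but Vpu abundance is unchanged, and equally expressed full-length β-TrCP1 does nothing. A general boost to surface tetherin would have to be about fivefold, which you would hardly miss in cells without Vpu. Selective survival is unlikely with viability unchanged, the GFP gate restricts the comparison to transfected cells, and DMSO is the same throughout.

There is still a question of mechanism. The truncated protein might prevent ubiquitination, or it might also obstruct Vpu's contacts with trafficking machinery, and it could stabilise other β-TrCP substrates. Those distinctions would matter if you were claiming a particular pathway. Your screen accepts restoration by any route, however, and the reference need only show what restored staining looks like with wild-type Vpu present.

Timing also differs, since the construct acts as Vpu is being made, whereas a compound added later must wait for tetherin to refill the surface. Real hits may therefore fall short of 100, which does not weaken the reference.

You can conclude that β-TrCP1ΔF counteracts Vpu's lowering of surface tetherin in your system and is a suitable positive reference. Use it on every plate to define full restoration, with wild-type Vpu plus DMSO defining zero, and proceed with the screen. I am confident of that use, and the controls you already have are enough to support it.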